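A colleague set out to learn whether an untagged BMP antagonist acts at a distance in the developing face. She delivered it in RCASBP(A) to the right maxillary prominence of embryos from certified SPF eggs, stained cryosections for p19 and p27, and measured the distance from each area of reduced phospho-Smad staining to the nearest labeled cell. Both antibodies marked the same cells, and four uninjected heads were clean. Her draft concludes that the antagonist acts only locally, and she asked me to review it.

Treating Gag-positive cells as infected is customary, but here it could make a long-range effect look local. Endogenous proviruses commonly give SPF embryos clone-like patches of Gag, and each false source can only shorten a nearest-cell distance. Agreement between p19 and p27 is no safeguard, because endogenous expression produces both. Nor are the controls decisive, since flockmates vary. If one embryo in three were positive, four would all be clean about 20% of the time.

I recommended relocating the sources by their subgroup A envelope, which distinguishes the vector from the subgroup E loci. She should apply chicken anti-A antiserum to adjacent sections overnight at 4°C, beginning at 1:5000, and visualize it with fluorescent anti-chicken IgY. Because this reagent's record is slight, she should titrate it on infected and uninjected material, ideally including uninjected Gag-positive tissue, and include a secondary-only control. Subgroup-specific gp85 in situ hybridization is the alternative.

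She should then confirm that envelope-positive regions express the antagonist and remeasure every distance from them. Until then, its range remains undetermined.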